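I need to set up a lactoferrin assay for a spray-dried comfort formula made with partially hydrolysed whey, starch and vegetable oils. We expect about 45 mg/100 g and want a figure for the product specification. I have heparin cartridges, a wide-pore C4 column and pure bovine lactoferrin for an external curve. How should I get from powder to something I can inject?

Your buffer will have two jobs, since the liquid that frees the analyte also carries it onto the affinity column. Conditions good for one job can be poor for the other, depending on the sample, and an external curve compensates for neither.

Lactoferrin can cling to food components, and metals such as calcium inhibit its capture by heparin, so your specification could end up below the true content. Experience with your kind of formula is divided. Plain phosphate recovers over 90% or only about half, depending on the lab, and the cause hasn't been established.

Let spike recovery in your own powder choose the buffer. Begin with two extractions in warm 0.2 M phosphate at pH 8, using spiked and unspiked portions. For each, centrifuge, pool the aqueous extracts, load onto heparin, wash, and elute with buffer containing 1 M NaCl. If at least 90% of the spike returns, keep that method.

Otherwise, prepare fresh phosphate with 2 M urea (120.1 g/L), 80 mM NaCl (4.68 g/L), 4 mM EDTA (1.49 g/L disodium dihydrate) and 0.16% Tween 20, then adjust to pH 6.0. Going by one lab's work, these perform best in combination and recover less as the pH rises. Since you are below 100 mg/100 g, allow for two or three extractions, and verify the finished procedure with another set of spikes.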